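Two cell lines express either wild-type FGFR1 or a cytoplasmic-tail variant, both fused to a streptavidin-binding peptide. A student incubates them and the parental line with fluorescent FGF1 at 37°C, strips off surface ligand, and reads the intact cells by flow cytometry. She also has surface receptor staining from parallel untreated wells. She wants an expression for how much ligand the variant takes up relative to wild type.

Begin by asking where the measured ligand can come from. When tagged FGFR1 is captured on streptavidin-agarose and offered FGF1, the eluate contains receptor-bound ligand plus any ligand held by the resin. That second term can be large, which is why such pull-downs are best started with FGF2 and an empty-bead control.

Here, fluorescence comes from intact cells. The tag is unused and no resin touches the sample, so the resin term is zero. FGF1 is suitable, and the ordinary calculation applies.

Write each line's mean fluorescence as F = P + uR. P represents autofluorescence and uptake independent of the introduced receptor, estimated from parental cells given the same ligand. R is starting surface receptor staining above the parental level, and u is uptake per unit of receptor. Rearranging gives u = (F − P)/R.

The student should calculate u for both lines at the same dose and incubation time, divide the variant's value by the wild-type value, and summarize that ratio across independent experiments. She can use her FGF1 data as collected.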